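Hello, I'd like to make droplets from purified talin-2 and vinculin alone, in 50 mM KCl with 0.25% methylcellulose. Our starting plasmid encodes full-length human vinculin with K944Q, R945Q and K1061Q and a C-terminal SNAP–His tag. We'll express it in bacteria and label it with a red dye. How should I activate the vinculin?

The customary choice is N773A/E775A, which releases a single contact. That invites caution, because breaking one restraint achieves little if another can do the same job. In otherwise normal vinculin, a second contact keeps the head on the tail, so this mutant gives essentially no droplets with closed talin.

But that failure requires an intact second contact, and the three substitutions in your plasmid are the ones that disrupt it. You have no backup left to worry about.

Go ahead and introduce N773A/E775A. Condensing talin-2 without another activator takes both contacts disrupted, and your finished protein will meet that requirement. Keep it full-length, since the talin-binding domain alone won't work. Premix the proteins, dilute into your buffer, try 1 to 6 µM of each, and image after an hour at room temperature.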